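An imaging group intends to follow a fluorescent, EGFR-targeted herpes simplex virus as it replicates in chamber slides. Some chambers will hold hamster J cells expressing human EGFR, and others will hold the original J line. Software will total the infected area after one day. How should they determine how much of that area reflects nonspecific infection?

Image both lines with cetuximab, with equal isotype antibody, and with neither. The need follows from how the picture forms. Infected cells fluoresce whichever route admitted the virus, and lacking human EGFR eliminates only one route. This virus still replicates weakly in parental J cells, probably entering through hamster EGFR, and cetuximab reduces that replication to background. Parental area therefore cannot simply be equated with nonspecific infection. Cetuximab exposes the blockable part, while the isotype reveals effects of merely adding antibody. Score area lost only with cetuximab as specific, even in parental chambers.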